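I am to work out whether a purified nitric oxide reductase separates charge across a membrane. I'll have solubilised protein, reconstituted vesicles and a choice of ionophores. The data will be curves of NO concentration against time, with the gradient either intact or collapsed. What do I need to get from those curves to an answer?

Each curve arises as the enzyme consumes its substrate, so its slope reflects the changing NO level as well as any opposing gradient. I want the uncoupled-to-coupled rate ratio to reflect the gradient alone.

High NO clearly inhibits one quinol-dependent reductase in vesicles only after uncoupling, so starting slopes undersell its ratio. I don't know my enzyme's profile yet. I'll run the two conditions separately to exhaustion, locate the peak rate, and read both at that concentration, which is about 5 µM for that enzyme.

My ionophore must also leave turnover itself alone. There is limited evidence that valinomycin slows that reductase in detergent while CCCP doesn't, although their similar stimulation in vesicles leaves masking unproven. So I'll first try each working dose on solubilised protein, beside untreated and solvent samples, and pick one with no effect.

I also need a second donor, non-electrogenic cNOR vesicles that stay unstimulated on a shared donor at similar turnover, and a co-reconstituted aa3 oxidase to check for leaks. If these controls pass and my ratio is repeatedly above 1, I'll conclude that the data support electrogenicity and leave the mechanism open.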